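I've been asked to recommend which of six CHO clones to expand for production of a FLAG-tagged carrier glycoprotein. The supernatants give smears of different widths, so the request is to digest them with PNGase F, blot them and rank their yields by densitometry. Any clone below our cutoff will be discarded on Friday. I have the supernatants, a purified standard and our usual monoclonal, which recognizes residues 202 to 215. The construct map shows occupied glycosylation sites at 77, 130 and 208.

The natural first move is to collapse the smears and treat band intensity as yield. But 208 is inside the epitope, and PNGase F will change that asparagine to aspartate. The added charge could stop binding even if 208 isn't a mapped contact. I might discard good producers. Worse, any remaining signal could come mainly from molecules never glycosylated at 208, so I could end up favoring the clone that glycosylates worst.

I'll first digest the standard and run equal untreated and treated amounts on a stained gel, with an enzyme-only lane, and on duplicate blots for the monoclonal and FLAG. If the stain and FLAG signal persist while the monoclonal fades, it can't measure these digests. EndoH might preserve recognition, but it would leave complex glycans and their smears.

I'll then rank the clones by FLAG, provided the tag is clear of glycans, against an identically digested dilution series of the standard within the linear range.

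The evidence for this failure is sparse, so our antibody may pass. No clone gets discarded until I know.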